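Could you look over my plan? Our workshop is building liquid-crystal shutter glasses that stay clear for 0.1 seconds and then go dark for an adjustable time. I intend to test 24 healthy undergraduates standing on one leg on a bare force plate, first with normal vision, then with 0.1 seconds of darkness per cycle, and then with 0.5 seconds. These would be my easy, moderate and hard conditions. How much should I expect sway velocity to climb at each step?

Expect more sway than with normal vision, but don't count on a second rise. In this stance, commercial goggles with similar timing raise sway velocity by roughly half at either setting when the shorter blackout comes first. Your glasses can show the same plateau, so check before naming the conditions.

Calculate the occluded fraction as dark / (clear + dark) and frequency as 1 / (clear + dark), using seconds. Your settings give 50% at 5 Hz and about 83% at 1.67 Hz. Report both quantities, because the longer blackout also slows the flicker. Whether flicker, practice or something else explains the plateau is unknown.

Pilot both settings with your undergraduates, reversing the order for half of them where safe, and include eyes-open and eyes-closed trials. Treat the settings as categories, and compare sway velocity and failed trials. If whichever comes first is worse, add familiarization.

Keep "moderate" and "hard" only if the longer blackout is reliably harder in both orders. Otherwise, choose one setting and get your steps from progressively softer foam.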